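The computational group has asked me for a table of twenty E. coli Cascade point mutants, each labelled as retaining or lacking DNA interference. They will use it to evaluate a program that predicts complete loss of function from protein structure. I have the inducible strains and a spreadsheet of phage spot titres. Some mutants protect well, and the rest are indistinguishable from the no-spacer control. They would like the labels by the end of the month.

A plaque is the product of many infection cycles, whereas a transformant colony depends on a plasmid becoming established in one cell. That is the likely reason why weak interference can be invisible in a phage titre and still show up in transformation. My protected strains can be labelled active, but the rest may be a mixture of weak and dead. If I label them all inactive, the program could be penalised for correctly predicting that some function survives.

So the unprotected mutants need retesting, with the parent and no-spacer strain beside them. I will take a vector that can coexist with their plasmids and prepare it in three forms: empty, carrying the protospacer and a functional PAM, and carrying that insert with an established seed escape mutation.

The cultures get IPTG and arabinose, 1 mM each, ahead of the competent-cell preparation, because the complexes must already exist at the moment of entry. Each strain needs a minimum of three independent batches. I will electroporate one aliquot per plasmid with around 10 ng, select transformants, and work out colonies per microgram.

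My score is I = log10(empty-vector efficiency / target efficiency), paired within a batch, less the no-spacer score. Before trusting it, I need the parent close to 2 and the escape form level with the empty one in each strain.

The table will carry three labels. "Active" covers any repeatable, target-specific decrease that clears the no-spacer scatter. "Undetectable" requires a confidence interval that includes zero and rules out a threefold effect, about 0.5. Everything else stays "unresolved" until repeated. For any Cas6e mutant, I will supply guides that need no processing before attributing failure to interference itself.

I will send the intervals too, explaining that the threefold margin is not validated. The extra sensitivity has only a slim evidence base, so I will check it with a known weakened control.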